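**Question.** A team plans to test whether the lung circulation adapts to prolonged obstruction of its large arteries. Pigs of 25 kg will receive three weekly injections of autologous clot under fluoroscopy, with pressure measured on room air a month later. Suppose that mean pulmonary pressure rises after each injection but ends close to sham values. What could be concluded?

**Model answer.** The design treats an obstacle delivered once as an obstacle still present. When the body can remove a stimulus, recovery may reflect its disappearance as easily as adaptation to it.

Here the stimulus is clot, which pigs dissolve. Low pressure is expected from reopening alone, so crediting adaptation would be unjustified.

The test requires persistent plugs. Long silk provides them without clot, beads or drugs, probably by tangling in the main and lobar arteries. The team should flush in 15 cm size 0 strands individually with saline, roughly 15–30 per session as pressures and cardiac output permit. Three weekly sessions (left, right, left), sparing the right cranial lobe, should leave pressure near 50 mmHg four weeks later, when angiography and necropsy should confirm that the plugs remain.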